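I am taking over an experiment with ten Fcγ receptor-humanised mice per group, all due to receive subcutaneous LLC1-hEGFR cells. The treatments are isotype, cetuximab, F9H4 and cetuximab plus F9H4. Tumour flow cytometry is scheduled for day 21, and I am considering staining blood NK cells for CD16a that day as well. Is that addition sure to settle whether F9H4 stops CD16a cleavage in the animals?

No, it won't settle that, although I still need it. Without blood, I would see the combination lower CD16a on tumour NK cells and macrophages, and I might call F9H4 a failure even though the combination inhibits tumour growth. Blood is where it prevents the cetuximab-induced loss in this model.

But a stain only tells me what is on the surface, which also depends on synthesis, internalisation and which cells are present. F9H4 inhibits cleavage in cultured NK cells and probably does so in blood. Blood values say nothing direct about its action within the tumour.

On the day, I'll use a non-competing CD16 clone and score the percentage of positive NK cells in both tissues. Cetuximab alone must fall below isotype in blood before I can test whether the combination prevents the fall. For cleavage itself, I can give cultured, surface-biotinylated human NK cells 5 ng/mL PMA for 4 hours, with or without 10 μg/mL F9H4, and measure released CD16a.

I'll add the blood stain and report any rescue as systemic activity.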